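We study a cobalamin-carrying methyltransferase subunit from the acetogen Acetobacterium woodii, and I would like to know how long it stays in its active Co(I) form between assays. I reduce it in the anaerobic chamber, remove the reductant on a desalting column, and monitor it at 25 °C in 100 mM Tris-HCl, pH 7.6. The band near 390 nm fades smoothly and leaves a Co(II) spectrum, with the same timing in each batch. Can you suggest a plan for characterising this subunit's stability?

Find out first whether that timing survives a change of buffer. In the photoreceptor CarH, bound Co(I) is lost faster in Tris than in phosphate under anaerobic conditions. The evidence covers only that protein and those two buffers, so yours may behave differently. However, consistent batches all measured in Tris cannot tell you either way.

1. Divide one reduced batch between two desalting columns. Equilibrate one with 50 mM sodium phosphate, 100 mM NaCl, pH 7.6, as an unoptimised starting point, and the other with your Tris. Make the exchange thorough, both to clear Tris and because leftover reductant could regenerate Co(I).

2. Match the pH at 25 °C, and use NaCl to equalise ionic strength. Degas the solutions together and give both samples the same handling and light exposure. This paired run is the most informative part of the plan.

3. Track your Co(I) peak and the Co(II) band near 475 nm. For exponential traces, fit A(t) = A∞ + ΔA·exp(−kt), then take ln(2)/k as the half-life.

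4. If the two rates differ, supplement phosphate samples with, say, 5, 25 and 100 mM Tris at constant pH and ionic strength. A rate that climbs with concentration implicates Tris, although it will not distinguish direct reaction from an impurity or a change in the protein.

5. Freeze samples at intervals for EPR. The Co(II) signal should appear as the silent Co(I) disappears. Look for superoxo signals or Co(III) absorbance around 355 nm as signs of air, remembering that their absence does not exclude trace oxygen.

6. Give each half-life with its buffer, concentration, pH and temperature. Treat the longest as a minimum for what the subunit can achieve, and compare it with other proteins only in the same buffer.

Hold your stocks in whichever solution preserves Co(I) better. If phosphate precipitates a metal that your assay needs, screen alternatives by the same procedure.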